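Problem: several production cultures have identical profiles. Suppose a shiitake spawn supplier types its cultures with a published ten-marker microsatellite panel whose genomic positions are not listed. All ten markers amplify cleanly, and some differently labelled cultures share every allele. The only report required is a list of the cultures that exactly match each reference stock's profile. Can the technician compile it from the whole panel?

A multilocus profile arises by amplifying each marker, sizing the products and listing the alleles together. Cultures propagated from one stock ordinarily share a profile, whatever their labels say.

Separately named markers in a fungal panel can cover overlapping DNA. That matters in a test that assumes unlinked loci, such as testing random mating with r̄d, where counting both is likely to favour a false finding of clonality. Such a test calls for mapping the markers first.

This job requires only exact matching, which makes no assumption of independence. Two cultures that differ at any marker still differ when a redundant marker is included, so redundancy cannot have produced the identical profiles. Removing markers, on the other hand, could hide a real difference.

No mapping or pruning is needed. Compare each culture with the references at all ten markers, using the same allele-calling rules throughout, and list it as a match when every allele agrees.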